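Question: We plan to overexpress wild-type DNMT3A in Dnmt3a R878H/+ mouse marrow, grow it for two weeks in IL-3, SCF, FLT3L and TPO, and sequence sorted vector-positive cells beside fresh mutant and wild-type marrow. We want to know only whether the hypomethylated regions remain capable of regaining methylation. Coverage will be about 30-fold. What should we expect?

Best answer: Dilution by untransduced cells is the usual worry, but your sort deals with that.

You are also adding something the cells already have, and an existing supply can do the work before any supplement gets credit. Wheat unable to store surplus zinc, for instance, is sterilised by the zinc in plain compost, so adding more cannot reduce its grain further. Likewise, R878H/+ cells partly remethylate with empty vector, unlike Dnmt3a-null cells, probably because culture sustains their own enzyme.

That misleads when you need the transgene's share of the recovery. You ask only whether recovery is possible, and a region that regains methylation has answered you, whichever gene copy supplied the enzyme.

Expect roughly wild-type levels on average. Go ahead: define regions from the two fresh samples, score those same regions in the sorted cells, and report which ones recover.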